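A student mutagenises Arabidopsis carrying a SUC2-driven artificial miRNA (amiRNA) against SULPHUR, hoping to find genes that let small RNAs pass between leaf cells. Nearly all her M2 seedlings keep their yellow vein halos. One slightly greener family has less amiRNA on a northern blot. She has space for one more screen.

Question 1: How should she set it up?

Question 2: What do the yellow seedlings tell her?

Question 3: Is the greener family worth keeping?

Answer 1: Express the amiRNA from the epidermal ATML1 promoter, so that bleaching requires crossing secondary plasmodesmata into mesophyll. Pick partly regreened blades, ideally with epidermal silencing intact.

Answer 2: They may still include movement mutants. SUC2 halos partly reflect phloem delivery, with entry mostly through primary plasmodesmata, so they can survive defects in secondary channels.

Answer 3: Yes, because movement mutants can also contain less amiRNA. Divide its level in receiving tissue by that in producing tissue (epidermis/vasculature here, mesophyll/epidermis with ATML1). A ratio below the parent's suggests impaired movement.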